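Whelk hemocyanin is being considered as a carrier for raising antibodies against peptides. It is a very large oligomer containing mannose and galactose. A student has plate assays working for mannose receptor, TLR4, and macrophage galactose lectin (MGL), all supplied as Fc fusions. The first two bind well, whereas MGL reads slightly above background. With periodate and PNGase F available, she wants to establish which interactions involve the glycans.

A plate signal arises from sites that are both intact and reachable, and a treatment can change either property.

Periodate needs hydroxyl groups on neighboring carbons. Terminal sugars usually offer these, whereas 3-substituted galactose and GalNAc do not. Oxidation thus damages outer residues while sparing some inner ones, possibly improving access to them. For each receptor:

Change in available sites = resistant sites uncovered − exposed sites destroyed.

Strong binding that relies on terminal sugars has much to lose, so expect mannose receptor and TLR4 signals to fall. Weak binding despite the presence of galactose leaves room to gain, so expect MGL to rise. Oxidized protein is therefore no sugar-free blank. Uncovering is only a plausible mechanism, and some hemocyanins bind MGL in neither state.

PNGase F instead removes susceptible N-glycans whole, leaving O-glycans and N-glycans with core α1-3 fucose. It can lower the first two signals without moving MGL.

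The procedure follows from these differences.

1. Assay each receptor on native, mock-treated, oxidized, and digested protein. Use several periodate doses, since the balance may shift.
2. If denaturation aggregates the hemocyanin, dissociate it in 130 mM glycine and 2.5 mM EDTA at pH 8.6. Heat at 60 °C for 15 minutes, cool, and digest for 24 hours at 37 °C. Restore calcium before assaying.
3. Include dissociated protein without enzyme, because glycan removal can itself dismantle oligomers.
4. Survey surviving sugars by applying several labeled lectins to immobilized samples. Oxidized protein can crosslink, resist amine labeling, and stay out of gels.
5. Test whether any gain is selective by comparing the other receptors and running MGL on an oxidized nonbinding glycoprotein.
6. Reduce leftover aldehydes, then confirm that EDTA and competing sugar suppress MGL binding to the oxidized hemocyanin.

Report both treatments as incomplete. A signal that persists or grows does not demonstrate glycan-independent recognition.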